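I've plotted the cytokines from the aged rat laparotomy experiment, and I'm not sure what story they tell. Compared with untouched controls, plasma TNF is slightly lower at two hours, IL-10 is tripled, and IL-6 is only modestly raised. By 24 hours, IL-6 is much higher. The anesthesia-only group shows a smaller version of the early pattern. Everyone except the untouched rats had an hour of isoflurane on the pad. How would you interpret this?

My best bet is an early anti-inflammatory response to the anesthetic episode, followed by surgical inflammation at 24 hours. The anesthesia-only group shows that the early shift doesn't need an incision, and I'd first suspect cooling during recovery. Thermoregulation can stay impaired after isoflurane, so rats can lose a couple of degrees in a room-temperature cage even once awake. Aged rats lose heat readily, especially after laparotomy, and hypothermia can raise IL-10, suppress TNF and delay IL-6. Without temperatures, that remains a hypothesis.

Next likeliest is a stress response, since catecholamines and corticosterone shift cytokines the same way, followed by a direct effect of isoflurane. I wouldn't lean on the small TNF fall, as baseline values often sit near the detection limit. The late IL-6 rise fits prolonged inflammation in old animals, but if a few rats drive it, check their records for wound or bowel complications.

Look for any recovery temperatures, ideally from the first hour after waking, since readings on the pad or at two hours can miss the dip. Then compare anesthesia-only rats given usual recovery with rats held at 37°C core temperature in a chamber at about 30 to 32°C, logging temperature every 15 minutes until the two-hour sample. If warming removes the pattern, keep all future groups warm, with cages half on a 37°C mat for about six hours. If it persists, measure corticosterone and add a handling-only control, matching sampling time of day.

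For now, report laparotomy against anesthesia-only as the surgical effect, noting that temperature may have differed. Add a six-hour sample next time, as you may have missed the IL-6 peak.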